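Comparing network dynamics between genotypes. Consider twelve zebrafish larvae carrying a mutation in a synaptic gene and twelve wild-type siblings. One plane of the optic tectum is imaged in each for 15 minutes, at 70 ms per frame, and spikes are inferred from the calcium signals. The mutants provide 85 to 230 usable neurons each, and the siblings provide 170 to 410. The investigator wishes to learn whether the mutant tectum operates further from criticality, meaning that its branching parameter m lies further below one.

An estimate of m from imaging can depend on how many neurons went into it. The multistep regression estimator is invariant to spikes being lost at random, whereas a microscope follows the same few cells and pools their spikes within each frame. Under these two conditions together, m tends to come out too low, often badly so below about 100 neurons. Using every cell could thus manufacture a mutant phenotype.

Begin with the basic fit. Let A(t) be the total spike count in frame t, and let r_k be the slope of A(t+k) against A(t). Fit r_k = b·m^k over a shared range of lags spanning several times τ = −Δt/ln(m), with Δt the frame interval.

Next, screen for nonstationarity. Discard a recording if adding an offset more than halves the squared residual, if the τ values with and without it differ by over twice the smaller, or if a straight line outperforms the simple exponential. A nonsignificant mean r_k alone does not disqualify an evident decay.

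The decisive step is to plot m against neuron count for every larva, refitting many random subsets of, say, 25, 50, 75, 125 and 200 cells as available. Without seeing genotypes, choose a single count at which the curves have levelled. A starting value is 125 or more, although this rests on one model. Set aside larvae with fewer cells and tabulate them by genotype. Shrinking all samples to a tiny size does not cancel the bias, which varies with the true m. If the curves are flat everywhere, as may happen very near criticality, no matching is required.

Average repeated draws at the chosen count, and regard each larva's value as a probable lower bound. Where frame intervals differ, compare τ or use m_ref = m^(Δt_ref/Δt).

Finally, verify that time-shuffled data give slopes near zero. Matching has not itself been validated, so repeat the comparison at other counts, including one low enough to readmit the excluded larvae.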